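**Study guide: what a cell retains**

Dipyridamole blocks channels of nucleoside traffic, yet it can raise the uridine measured in control cells during an uptake assay. It possibly traps uridine that would otherwise leave, making background uptake look greater than it is.

In fly cells, an actin inhibitor cuts entry of a fluorescent tracer but also delays its exit, so prolonged labelling shows no defect. Both readings mix supply with loss.

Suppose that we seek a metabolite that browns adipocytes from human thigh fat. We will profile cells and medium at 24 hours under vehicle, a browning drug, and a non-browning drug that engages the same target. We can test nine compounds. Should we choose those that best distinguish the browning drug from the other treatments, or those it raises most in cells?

| System | Reading | Overlooked influence |
|---|---|---|
| Uridine assay | Cellular uridine | Possibly blocked exit |
| Fly cells | Fluorescence | Slower release |
| Adipocytes | Cellular metabolite | Export or consumption |

Here loss might accelerate instead, pushing a useful molecule to the bottom of a list of increases, while irrelevant responses fill the top.

Choose the first way. A metabolite that falls in cells can still cause browning, possibly because it is exported, though evidence is limited. Use ANOVA and Tukey's test to find changes, in either direction, where the browning drug differs from both controls and the other drug resembles vehicle. Integrate candidates in the raw medium data without a threshold, promote those rising there, and test nine across doses for browning and viability.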